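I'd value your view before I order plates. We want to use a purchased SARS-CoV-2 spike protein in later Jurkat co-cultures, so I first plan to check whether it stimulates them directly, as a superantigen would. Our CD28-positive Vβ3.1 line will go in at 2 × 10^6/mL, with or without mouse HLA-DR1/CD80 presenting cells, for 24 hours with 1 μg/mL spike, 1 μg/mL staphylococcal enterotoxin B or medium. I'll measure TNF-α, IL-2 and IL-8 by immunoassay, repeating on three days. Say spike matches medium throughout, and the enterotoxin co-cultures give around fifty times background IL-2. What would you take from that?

I start from what this assay was built around: bacterial superantigens that bridge MHC class II and particular T-cell receptor Vβ chains. Enterotoxin B binds HLA-DR1 and engages Vβ3, so it suits your cells, and fifty times background IL-2 would show that presentation and signalling work well.

Does spike have a matching specificity? I can't assume so. A superantigen needing another Vβ or class II molecule could be silent here. That would seriously limit a claim about human T cells generally, but you are asking whether this preparation stimulates the line you intend to use, and you are testing exactly that.

The method also relies on high potency, so I wonder about dose. At 1 μg/mL, the enterotoxin is roughly 35 nM, whereas full-length spike is roughly 2 nM as a trimer. Classical superantigens work at picomolar concentrations, so this gap should not hide comparable activity. Much weaker activity would matter only if you later used more spike.

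I would take the result at face value: this spike preparation, at 1 μg/mL for 24 hours, does not detectably stimulate your Vβ3.1 Jurkat line by these readouts, with or without DR1/CD80 presenting cells. IL-2 carries the most weight because its positive control is demonstrated. I'd order the plates and, given that result, proceed with co-cultures using the same cells, dose and duration, keeping the conclusion specific to that system.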